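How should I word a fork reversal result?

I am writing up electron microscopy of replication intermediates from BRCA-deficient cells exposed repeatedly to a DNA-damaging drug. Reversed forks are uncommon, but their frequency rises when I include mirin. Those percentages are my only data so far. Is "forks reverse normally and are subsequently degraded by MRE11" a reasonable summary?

For now, say only that reversal frequency is mirin-sensitive. Repeated damage can promote PRIMPOL repriming, so forks may seldom reverse in the first place. Mirin also suppresses detectable gaps behind forks and might steer them into reversal. That explanation is tentative, but rescue can occur without extensive degradation.

Your sentence makes two claims, and each needs its own measurement. For "degraded," run DNA fibers under matching treatments and look for mirin-sensitive shortening of previously labeled DNA, using a single challenge as the positive control. For "reverse normally," compare single and repeated exposure in BRCA-proficient cells, ideally isogenic, without mirin. Replicate well, because any drop may be modest.

Also count internal daughter-arm gaps away from the junction, and verify them with S1 nuclease on fibers.

Short tracts and low reversal that both recover with mirin support degradation. Intact tracts, extra gaps and reduced reversal in proficient cells favor rare formation, though short resection remains possible. In that case, check that PRIMPOL depletion restores degradation and that overexpression lowers reversal in proficient cells.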